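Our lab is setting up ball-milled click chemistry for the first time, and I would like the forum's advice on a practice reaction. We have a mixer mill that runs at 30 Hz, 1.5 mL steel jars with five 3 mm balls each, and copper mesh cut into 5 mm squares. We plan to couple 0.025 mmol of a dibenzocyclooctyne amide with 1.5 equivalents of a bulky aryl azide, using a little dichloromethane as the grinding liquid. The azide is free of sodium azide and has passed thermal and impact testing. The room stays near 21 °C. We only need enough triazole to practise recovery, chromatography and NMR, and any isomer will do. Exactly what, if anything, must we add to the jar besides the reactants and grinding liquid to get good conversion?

My first thought is that nothing is needed, because a dibenzocyclooctyne reacts with azides through its ring strain. Still, could the copper mesh help? Copper catalyses click reactions through an acetylide formed from a terminal alkyne. This alkyne is internal, so that route is unavailable, and the mesh would mainly trap product and shed metal.

Next I wonder about the bulky azide. Hindrance can slow a cycloaddition, but these reactants will be nearly neat, with the azide in excess. Bulky ortho groups can even accelerate this reaction by twisting the azide out of conjugation. Any sluggishness at 21 °C would call for more time.

Is there too little material to mill? Assuming molar masses near 400 and 300 g/mol, I get 0.025 × 400 = 10 mg of alkyne and 0.025 × 1.5 × 300 ≈ 11 mg of azide. That is a light load, but five small balls in a 1.5 mL jar should work it as a thin film, so I see no need for salt or silica as a filler. The dichloromethane could escape, but it only assists mixing.

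Could that solvent be hazardous here? Forming diazidomethane requires ionic azide, which you have excluded, and your thermal and impact tests address the main concern about milling the organic azide. Finally, the unsymmetrical alkyne will probably give two regioisomers and extra NMR signals, but you can use either.

So I would add nothing: no copper, ascorbate, ligand, base or grinding solid. Mill the reactants and a few microlitres of dichloromethane with the steel balls at 30 Hz, starting with an hour. I expect good conversion to the triazole mixture, and I am very confident that no additive is required, though less sure of the exact time.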